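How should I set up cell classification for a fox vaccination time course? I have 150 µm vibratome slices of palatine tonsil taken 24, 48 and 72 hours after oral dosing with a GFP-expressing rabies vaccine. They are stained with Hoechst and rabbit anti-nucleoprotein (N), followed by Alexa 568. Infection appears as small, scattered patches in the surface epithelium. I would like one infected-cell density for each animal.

Most people would start by selecting cells positive for both GFP and N, since two markers seem safer than one. That works at 24 hours, when they coincide. At 48 and 72 hours, however, N has accumulated and some brightly stained cells have no detectable GFP, so the rule selectively shrinks your later counts. Let N alone decide infection.

1. Locate patches in tiled N overviews of systematically sampled slices.
2. Collect sequential stacks at 405, 488 and 561 nm.
3. Accept nucleated cells whose cytoplasmic N exceeds a cutoff from unvaccinated and secondary-only controls, then annotate their GFP status.
4. Add the double-positive and N-only cells and divide by the entire surveyed volume, including empty regions.

Check that N-only cells contain cytoplasmic inclusions, and flag debris or staining restricted to phagosomes. Inspect GFP-only cells for autofluorescence or poor antibody penetration.

The mismatch has been described only qualitatively in few animals, so report your own N-only fraction at each time. Because N can linger, you would need separate evidence to call these cells productively infected.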